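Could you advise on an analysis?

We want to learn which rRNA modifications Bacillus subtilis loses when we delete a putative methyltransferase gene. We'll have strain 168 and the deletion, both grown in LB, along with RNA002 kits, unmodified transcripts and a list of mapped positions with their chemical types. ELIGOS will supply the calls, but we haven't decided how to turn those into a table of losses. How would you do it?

Your conclusions will rest on things failing to appear, and your list says only what exists, which may differ from what the instrument can see. Sensitivity can vary from one target to the next, even within a chemical type, so success with one doesn't vouch for its relatives.

Subtracting the mutant's calls from your list could therefore credit the gene with modifications that are merely invisible. Discarding every type that performs badly could remove its true target. In E. coli, this workflow normally finds 23S m6A2030 but misses m6A1618, for unknown reasons. Not every lab gets the same results, and I can only suspect similar unevenness in Bacillus, so you'll have to test for it.

Run strain 168 exactly as you run the deletion, and establish detectability one position at a time. Start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tune these on the known wild-type sites, and inspect about five nucleotides on either side. List a candidate loss only where 168 has a call and the well-covered mutant doesn't, then confirm it with a site-specific assay. Mark positions that are silent in 168 as undetermined, and assess them by oligonucleotide mass spectrometry.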